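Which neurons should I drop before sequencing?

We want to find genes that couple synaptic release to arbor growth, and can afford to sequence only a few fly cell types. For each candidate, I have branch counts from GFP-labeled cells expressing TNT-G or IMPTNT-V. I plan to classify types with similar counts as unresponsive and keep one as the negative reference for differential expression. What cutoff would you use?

Hold off on the cutoff, because those counts cannot yet identify an unresponsive cell. IMPTNT-V can have a small branching effect of its own and may not be completely inactive. A neuron that responds mildly to both constructs could become your negative reference, obscuring the very genes you want.

For each shortlisted type, image flies with just the driver and GFP alongside both toxin genotypes, all in one background. Score dendrites and terminals separately. Then calculate three differences with confidence intervals: TNT-G minus GFP-only for the total response, IMPTNT-V minus GFP-only for the control's shift, and TNT-G minus IMPTNT-V for the added response to active toxin.

Set your cutoff at the smallest biologically meaningful change. Choose a negative reference whose intervals all fall within that margin on either side of zero. If both constructs move away from GFP-only together, mark that type unresolved, since either residual activity or a nonspecific effect could be responsible.

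Strong responders are unlikely to be missed. However, the control's effect is documented in only one cell type, so check each candidate instead of applying a blanket correction.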